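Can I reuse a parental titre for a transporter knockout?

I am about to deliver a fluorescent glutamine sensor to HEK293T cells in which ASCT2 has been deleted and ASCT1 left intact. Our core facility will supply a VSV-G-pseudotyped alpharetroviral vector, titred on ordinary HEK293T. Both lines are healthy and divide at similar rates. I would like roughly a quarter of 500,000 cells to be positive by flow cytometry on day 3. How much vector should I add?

Best answer: Use the core's number and aim for an MOI of about 0.3.

Deleting ASCT2 does matter if a vector carries the baboon endogenous retrovirus envelope, BaEV. A standard BaEV titre mostly reflects ASCT2, and HEK293T cells with only overexpressed, tagged human ASCT1 admit those vectors hundreds of times less efficiently. Anyone in that position should change envelope or measure delivery on the target before committing.

Your particles carry VSV-G, however, which enters without ASCT2. With healthy cells of the same background, the parental titre still applies.

The ordinary Poisson calculation is MOI = −ln(1 − desired positive fraction). For a quarter of the cells, that gives 0.29. Rounding to 0.3 and multiplying by 500,000 gives 150,000 transducing units. Divide this by the supplied titre to find your volume. If the stock were 10 million units per millilitre, for example, you would need 15 microlitres.

Keep an untransduced well for gating, add the calculated volume with your customary small margin, and read the plate on day 3.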